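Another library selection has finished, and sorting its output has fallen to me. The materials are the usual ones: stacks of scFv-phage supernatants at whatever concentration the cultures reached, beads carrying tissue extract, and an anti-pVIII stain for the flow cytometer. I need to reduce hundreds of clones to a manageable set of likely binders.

What would a useless clone look like if it grew exceptionally well? Plenty of its phage would cling to the beads anyway, and after a conventional wash the antibody would light them up. I could easily call that a hit.

Better, then, to postpone washing. Once overnight binding is done, I'll pipette anti-pVIII into the mixture as it stands, to 1 µg/mL, and give it an hour's shaking at room temperature. The spin, one PBS wash and the secondary come afterwards. Letting free phage compete for antibody feels wasteful, yet that is probably what restrains background in rich wells, and enough signal can remain to pick out binders.

I can't assume this transfers to every system. Before committing the plates, I'll dilute phage with no scFv over the plausible titre range and see which wash order gives the most even baseline, ideally with a real binder alongside. Using more antibody would mean checking again.

Anything at twice the control average or above becomes a candidate, pending a titre, a sequence and tissue staining.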